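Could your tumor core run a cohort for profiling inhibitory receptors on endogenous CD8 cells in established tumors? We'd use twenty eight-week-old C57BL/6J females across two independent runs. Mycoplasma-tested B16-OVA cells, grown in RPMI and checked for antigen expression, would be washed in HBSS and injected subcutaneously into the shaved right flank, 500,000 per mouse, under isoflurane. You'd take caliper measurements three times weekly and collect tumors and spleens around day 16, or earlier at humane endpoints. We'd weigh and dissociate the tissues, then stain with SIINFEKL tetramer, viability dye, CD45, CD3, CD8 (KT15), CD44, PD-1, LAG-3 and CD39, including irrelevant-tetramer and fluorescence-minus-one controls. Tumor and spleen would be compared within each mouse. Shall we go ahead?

Picture an endogenous CD8 cell responding to this tumor. It is primed in the draining node, enters the tumor and meets antigen repeatedly. By day 16, it has had time to express PD-1, LAG-3 and CD39, while its splenic counterparts see much less antigen. That is the contrast we want. OVA loss during growth could weaken the stimulus, but we start with verified cells, and partial loss is unlikely to erase that contrast.

At harvest, our cell goes through dissociation and a wait before staining. Enzymes can trim surface proteins, and LAG-3 can be shed, but these markers generally remain measurable after ordinary tumor preparation, and soft B16 tumors need little digestion. Routine handling is unlikely to create or abolish a phenotype built over days. The viability dye and CD45 gate deal with dead cells and much of the melanoma debris.

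Next it meets the tetramer. Some CD8 antibodies block tetramer binding or promote nonspecific binding, but KT15 is a suitable partner for H-2Kb/SIINFEKL, and the irrelevant tetramer shows us the background. Recent antigen contact may lower its T cell receptor levels, so we could miss some dim cells, but we should still have a population to profile. Tetramer binding during a normal stain is too brief to induce substantial new inhibitory receptor expression. Specific cells will be rare in spleen, although a whole spleen supplies plenty to acquire.

Finally, 500,000 cells may bring some tumors to their limit before day 16. Regular measurements and earlier collection cover that, and each mouse keeps its paired comparison.

I would go ahead as planned. I am fairly confident that none of these risks is large enough to undermine the comparison of tumor and spleen.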